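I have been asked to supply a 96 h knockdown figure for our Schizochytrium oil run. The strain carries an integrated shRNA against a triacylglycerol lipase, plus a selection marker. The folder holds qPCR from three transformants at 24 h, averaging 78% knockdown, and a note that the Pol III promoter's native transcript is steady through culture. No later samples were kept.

Ordinarily I would carry 78% forward, but that overstates late silencing, which fades in Schizochytrium even with a steady promoter. The host lacks RNA-dependent RNA polymerase (RdRP) to amplify the signal, which may explain it. Adding one recovers roughly 20% at 96 h, so I will provisionally subtract 20 points, giving 58%, or divide by 1.2, giving 65%. I will label 58–65% an estimate, since the size of the loss is poorly established, and request 24, 60 and 96 h samples alongside the parent next run.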